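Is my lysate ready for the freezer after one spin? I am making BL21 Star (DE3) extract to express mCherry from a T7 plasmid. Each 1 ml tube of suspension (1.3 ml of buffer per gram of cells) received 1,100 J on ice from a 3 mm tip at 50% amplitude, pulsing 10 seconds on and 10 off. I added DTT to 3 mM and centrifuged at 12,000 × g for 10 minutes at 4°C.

Most people freeze BL21 Star extract at this point, but that habit assumes optimal sonication, around 540 J/ml on your setup. Dividing your joules by your volume gives 1,100 J/ml, about double, which is enough to reduce activity even for T7 expression.

A run-off incubation helps win it back. Hold the supernatant at 37°C for one hour, centrifuge as before, and flash-freeze the new supernatant. Recovery may be partial, so compare mCherry yield against an aliquot frozen now. Whenever your sonication energy changes, reconsider the incubation too.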